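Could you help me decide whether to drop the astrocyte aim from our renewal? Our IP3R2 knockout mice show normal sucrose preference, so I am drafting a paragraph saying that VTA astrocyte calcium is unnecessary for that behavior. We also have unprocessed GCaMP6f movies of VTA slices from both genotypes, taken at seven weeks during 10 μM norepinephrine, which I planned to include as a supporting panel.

A quick paragraph would dismiss astrocytes that may still be signaling. Most knockout VTA somata can retain a prolonged rise, around a third the height of wild-type oscillations.

Evidence is limited, and labs differ inexplicably even over wild-type responsiveness, so begin by establishing that your controls respond. Then compare trace shape, maximum ΔF/F0 and area for one minute from onset, holding the baseline at its pre-drug value. Counts alone could conceal the reduction. If knockout signals persist, normal preference cannot exclude astrocytes; keep the aim and propose astrocyte-specific receptor knockdown.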